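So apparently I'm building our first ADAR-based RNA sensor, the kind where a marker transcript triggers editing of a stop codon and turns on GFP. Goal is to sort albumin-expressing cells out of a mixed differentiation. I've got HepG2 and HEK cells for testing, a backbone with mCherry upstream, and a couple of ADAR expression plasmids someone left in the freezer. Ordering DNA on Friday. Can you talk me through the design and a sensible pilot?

Build a single transcript with mCherry, a 2A peptide, the sensor, a second 2A and GFP, all in one frame. The sensor is antisense to albumin mRNA, centred on a target site with two cytosines followed by an adenine. Opposite that, place an amber stop so its adenosine mismatches the middle cytosine. Editing converts the stop to tryptophan. Remove other in-frame stops, any in-frame start codons downstream of the editable stop, and GFP's own start codon.

For Friday, order four to six sensors of roughly 100 to 250 nucleotides, since performance varies unpredictably by site. Include the 3' UTR if it has a usable site, because ribosomes can disrupt pairing in coding regions, and avoid stretches resembling AFP. Also order a scrambled sensor, a version with the stop already converted to tryptophan to set your ceiling, and an albumin expression construct including the targeted UTR.

Sequence the freezer plasmids first. ADAR1 p150 is my first choice, with wild-type ADAR2 worth comparing. Hyperactive mutants tend to raise background.

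Pilot in HEK cells with and without albumin, which isolates the effect of the target. Per 24-well, start with 150 ng sensor, 300 ng albumin or filler plasmid, and 0, 10 or 50 ng ADAR, keeping total DNA constant. Run flow at 48 hours and compare GFP within a matched mCherry window, since the brightest cells leak most. Take the best two into HepG2 with and without albumin siRNA to check that they detect the endogenous transcript. For sorting, separation between the distributions matters more than mean fold change.

If signal is weak, try designs with MS2 hairpins and an MCP-ADAR fusion. Test delivery into your differentiated cells early, as it may be the harder problem, and validate sorted fractions by albumin qPCR and staining. If you only need hepatocyte-like cells, ASGR1 surface staining is a good fallback and a useful benchmark.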